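Phosphorylation bands on a blot fade when cyclic AMP signalling is inhibited in vascular muscle cells, yet the pathway's maximal effect on calcium can survive intact. That effect probably needs just a small pool of active kinase, so a test at full stimulation misses much of the inhibition.

Bloodstream trypanosomes, the parasites of sleeping sickness, can likewise lose most of the enzyme that keeps their mitochondrion charged and still grow normally. In each case, the visible function seems to demand much less than the cell ordinarily supplies.

**Worked case**

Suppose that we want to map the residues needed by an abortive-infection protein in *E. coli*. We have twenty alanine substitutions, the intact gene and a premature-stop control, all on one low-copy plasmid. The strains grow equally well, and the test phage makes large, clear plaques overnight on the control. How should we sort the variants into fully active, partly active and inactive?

Sorting into grades requires a measurement that moves with the underlying activity. An endpoint that a small remainder can deliver will lump different grades together.

Here the process being inhibited is phage multiplication, which corresponds to kinase or enzyme activity, while plaque formation corresponds to the calcium response or parasite growth. A phage probably needs only part of its usual yield to make a plaque. For illustration, a fivefold cut per infection could leave counts unchanged while compounding to 125-fold over three cycles. Partly active variants would then look dead, and their altered residues indispensable.

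Because plaque counts can understate protection, measure multiplication in liquid for every variant before sorting. Add 0.001 to 0.01 phage per cell to equally dense exponential cultures, and the same dose to cell-free medium to measure input. Shake for about three hours, using a pilot to find a time when the control has amplified at least a hundredfold without levelling off. Remove cells and titer on one defense-free strain. From at least three biological replicates, calculate R, final titer over input, and grade each variant against the intact gene by log10(control R / variant R).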